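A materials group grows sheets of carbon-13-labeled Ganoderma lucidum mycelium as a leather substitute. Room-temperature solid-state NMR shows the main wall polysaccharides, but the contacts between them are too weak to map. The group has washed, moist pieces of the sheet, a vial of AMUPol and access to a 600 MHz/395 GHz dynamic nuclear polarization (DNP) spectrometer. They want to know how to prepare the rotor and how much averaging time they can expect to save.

A DNP signal arises when microwaves drive polarization from a radical's electrons to nearby protons. Spin diffusion carries it onward, and cross-polarization passes it to carbon. Relaxation drains it along the way, so it travels only about √(DT1), where D is the spin diffusion coefficient and T1 is the proton relaxation time. Polymers much farther from a radical gain almost nothing.

Fungal walls are densely packed and partly hydrophobic, which probably keeps dissolved radical out of range. Stirring intact mycelium can therefore leave the enhancement, ε = I(on)/I(off), near 1 however long it continues. Grinding in the solution can bring it to roughly 30.

Signal-to-noise grows as ε√t, so the time needed for a given quality scales as 1/ε². Losing a factor of 30 costs about 900 times the averaging. Getting radical into the wall thus outranks gentle handling, and the procedure follows.

1. Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume).
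2. Add 50 µL to about 5 mg of washed, moist mycelium.
3. Grind it thoroughly in that liquid for 10–15 minutes with a small mortar and pestle.
4. Pack about 3 mg, still well hydrated, into a 3.2 mm sapphire rotor and cool to about 100 K.
5. Record otherwise identical carbon cross-polarization spectra with microwaves on and off. Calculate ε from the anomeric peaks at 99–105 ppm, since glycerol reports only on the solvent.
6. Measure buildup on those peaks. About 3–5 seconds, with ε near 30, indicates well-distributed radical.

Regrind if the wall lags behind the solvent or builds up slowly. If neither is enhanced, check the radical and microwaves. Schedule long runs only afterward.

These targets rest on narrow evidence, so let your own measured ε guide you for Ganoderma. Fresh cells might reduce the radical, so wash well and grind cold before considering a shorter grind. Compare conventional spectra before and after grinding to check for structural changes.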